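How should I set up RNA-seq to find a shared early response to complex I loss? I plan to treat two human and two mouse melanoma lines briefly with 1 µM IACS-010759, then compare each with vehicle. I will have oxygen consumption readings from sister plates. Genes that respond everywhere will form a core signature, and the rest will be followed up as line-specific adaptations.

Best answer: Settle the dose for each line before you make libraries. Equal concentrations do not guarantee equal inhibition. If one line is only partly blocked, shared genes could drop out of your signature and be mislabeled as adaptations of the others.

For acute blockade, B16-F10 melanoma needs around 5 µM IACS-010759, against around 1 µM in the human lines SKOV3 and HCT116. The gap is about twentyfold with BAY 87-2243 and only twofold with EVP 4593, so there is no single conversion factor. Nor is a general species difference established. Those doses have little replication behind them and are only starting points for your lines.

Use the sister plates first, in the medium and at the exposure time planned for RNA collection.

1. Run a dilution series extending above and below your intended dose. Give every well equal DMSO, never over 0.1%, and optimize FCCP separately for each line.
2. Take basal readings, then add IACS-010759, oligomycin, FCCP, and rotenone with antimycin A. Keep the lowest concentration that wipes out FCCP-stimulated respiration. Similar growth inhibition across lines is no evidence of a similar acute block.
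3. Test that concentration against vehicle in each parent and an isogenic complex I knockout. A 72-hour growth assay in high-glucose medium with pyruvate and uridine works. The parent alone should slow. If both do, change the dose or drug.
4. Check permeabilized cells for a steep loss of pyruvate/malate-supported ATP synthesis with succinate-supported synthesis preserved.

Don't reject a concentration because it sounds excessive. BAY 87-2243 spares B16-F10 knockouts even at 20 µM, a level at which EVP 4593 does not. Bear in mind, though, that a growth test cannot exclude off-target changes in transcription that leave growth intact.

Sequence each line at its own qualifying dose, and build the signature from those samples.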